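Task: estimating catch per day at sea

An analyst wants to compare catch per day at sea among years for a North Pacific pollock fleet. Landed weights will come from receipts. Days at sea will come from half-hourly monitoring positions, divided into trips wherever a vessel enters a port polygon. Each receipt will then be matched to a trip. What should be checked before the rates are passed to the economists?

Check the trip boundaries first. About one trip in eight can be without an in-port record at its start or end. When the polygons miss a call, two trips merge and time at the dock is counted as time at sea. That lowers the catch rate, and matching only one receipt to the merged trip lowers it further.

To locate errors, compare polygon trips with independently timed calls, such as observer records. Receipt dates are too coarse for this. Keep the polygons if nearly every call is found and durations agree within two reporting intervals, after allowing for dock travel.

If they fail, compare reporting intervals at the faulty calls with those at the rest. Transmission gaps are the main suspect, and errors falling in long silences need gap rules. Where records arrive on time, correct the zones or obtain more frequent positions for brief stops.

Rebuild the trips as follows.

1. Zone every port and floating processor individually. Use 10 nautical miles where vessels approach solely to call, and less beside grounds or traffic.
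2. Recover hidden calls from distance to port, speed and time between records, tuned for each port. This is the step that separates merged trips. Leave gaps too short for any port or processor detour unsplit.
3. Assign missing end ports from receipts with verified dates. If that demands an impossible speed, over 14 knots for a 12-knot vessel, choose the port nearest the last record before the gap.
4. Extend to the dock by linear extrapolation in small zones. In large zones, add mean boundary-to-dock times from gap-free tracks, by port and direction.

Rebuilt durations generally track observer records at fleet level, although the gain over polygons alone has not been measured. Durations below about 12 hours appear biased, and gaps beyond four hours, short stops and relocated processors can still conceal calls. Review those cases, rematch the receipts, and divide each year's landed weight by its rebuilt days at sea.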